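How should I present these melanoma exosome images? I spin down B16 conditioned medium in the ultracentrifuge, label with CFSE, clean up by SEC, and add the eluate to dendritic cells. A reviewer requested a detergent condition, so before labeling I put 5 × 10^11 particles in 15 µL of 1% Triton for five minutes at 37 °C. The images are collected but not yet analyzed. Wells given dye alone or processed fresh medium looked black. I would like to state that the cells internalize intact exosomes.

Most people would first subtract the Triton wells and call the remainder exosome uptake. That assumes the treatment removed the labeled particles, yet this control can come out close to the untreated sample, even with black blanks. Some vesicles may withstand brief lysis, and aggregates can bind CFSE and travel through SEC beside them. Nobody knows which matters more.

1. Above all, find out what you dosed. Run particle counts, fluorescence readings and electron microscopy on both eluates. Bilayers after Triton mean that lysis was unfinished. Fluorescent particles with no bilayers point toward aggregates and make a density gradient worth trying.

2. Work out whether you had enough detergent. Molecules per lipid are roughly 10^11 × volume of 1% Triton in µL / number of particles, for 100 nm vesicles. Yours comes to three, which could be borderline. Test bigger volumes and longer times, then inspect the eluates again.

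3. Add a buffer well for autofluorescence. Your existing blanks address leftover dye and serum particles, but neither contains aggregates released by the melanoma cells.

4. Use matched starting amounts and matched eluate volumes. Also titrate the untreated sample downward, because a saturated assay could hide a real loss.

5. Threshold against the blanks, discard large autofluorescent debris, and quantify positive area. Report the percentage remaining, 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval over separate preparations. A nonsignificant test can still conceal a partial drop.

If little remains, you have support for a detergent-sensitive source. If most remains, uptake may still be real, but this control has not tied it to intact exosomes. Tell the reviewer that you observed cell-associated CFSE-labeled material.

Direct evidence for this problem is thin, and these checks are reasoned precautions. Cleaner preparations, genetic reporters, harsher lysis or detergent added after labeling may behave differently, so verify whichever version you use.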